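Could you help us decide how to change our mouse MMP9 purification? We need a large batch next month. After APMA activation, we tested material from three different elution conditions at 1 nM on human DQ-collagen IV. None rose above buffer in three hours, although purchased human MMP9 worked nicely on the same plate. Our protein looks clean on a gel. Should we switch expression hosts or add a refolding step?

Most people would start by remaking the protein, but a perfect batch could give the same flat line. Active mouse MMP9 reportedly produces no detectable digestion of human DQ-collagen IV under these conditions. Your positive control shows only that the human enzyme can use that reagent.

Keep your batches and retest them on 25 µg/ml DQ-gelatin for 30 minutes. Begin at 1 nM for each mouse batch, alongside 0.25 nM human enzyme and wells without enzyme. Make serial dilutions to locate the range where initial rate is proportional to concentration. Within it, rank the batches by (sample slope − blank slope) / enzyme concentration.

If they cleave gelatin, scale up the elution condition with the best combination of activity and yield. The collagen result then gives you no reason to change hosts. If they fail while the human control works, examine activation and protein quality.

Little has been published on this collagen failure, so run both substrates from the same activated aliquots to confirm it in your hands.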